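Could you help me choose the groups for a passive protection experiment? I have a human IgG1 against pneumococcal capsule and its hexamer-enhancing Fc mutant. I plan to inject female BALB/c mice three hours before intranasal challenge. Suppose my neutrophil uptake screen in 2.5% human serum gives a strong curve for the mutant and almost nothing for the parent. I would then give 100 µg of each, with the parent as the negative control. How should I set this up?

Give the parent at both 100 and 300 µg, beside 100 µg of mutant, and make buffer your negative control. The pneumococcal antibody Dob1 can look nearly inactive in dilute human serum yet drive uptake in mouse serum and protect mice, roughly matching its mutant at triple the dose. Yours might too. Keep your screen, but before fixing group sizes, titrate both antibodies with human neutrophils in human and BALB/c serum, at 2.5% and one higher concentration. If the gap narrows, plan for a smaller mutant advantage. Keep both parent groups regardless.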